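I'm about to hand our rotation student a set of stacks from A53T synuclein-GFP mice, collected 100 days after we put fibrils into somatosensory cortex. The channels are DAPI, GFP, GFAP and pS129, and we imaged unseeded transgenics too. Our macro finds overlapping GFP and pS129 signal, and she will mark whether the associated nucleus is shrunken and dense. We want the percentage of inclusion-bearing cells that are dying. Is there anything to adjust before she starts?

Change the macro to detect intense, compact or flame-shaped GFP alone, with cutoffs from your unseeded animals, and record pS129 afterwards. The overlap rule drops a small group of inclusions that often belong to pyknotic cells, so it can miss much of the death. That association is poorly quantified, so have her compare pyknosis with and without pS129.

Report pyknotic cells over all GFP-defined hosts per mouse, also split by GFAP. At 100 days, most hosts may be astrocytes, which survive for months, while affected neurons last roughly a week.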